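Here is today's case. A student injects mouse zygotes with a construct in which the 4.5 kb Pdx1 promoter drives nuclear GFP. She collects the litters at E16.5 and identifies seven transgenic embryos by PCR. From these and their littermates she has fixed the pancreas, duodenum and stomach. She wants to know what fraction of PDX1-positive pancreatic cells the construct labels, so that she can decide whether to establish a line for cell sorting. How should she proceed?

Embryos like these arise from separate integration events, each with its own site and copy number, and some are mosaic. Their labeling reflects the promoter's activity plus that variation, so we normally examine the published domain and compare founders.

When would that be too narrow? It falls short when the cargo keeps progenitors from maturing. A promoter may be faintly and briefly active in a related organ, and such a cargo can apparently preserve and expand the cells expressing it. Put FGF10 behind this very promoter and you should expect malformed lungs in roughly half of founders, sometimes in just one lobe. You would then sample every lobe.

Now look at her cargo. Nuclear GFP stays in the cell and gives no signal to divide or remain immature. It offers no way to maintain an early population, and her question concerns only the pancreas. The tissues she has are enough, and she can go ahead as usual.

First, she sections each pancreas at evenly spaced levels, covering its dorsal and ventral parts. Second, she stains for GFP and PDX1, with a nuclear counterstain. Third, she sets the GFP threshold on nontransgenic littermates imaged with identical settings. Fourth, for each embryo, she divides the number of double-positive nuclei by the number of PDX1-positive nuclei, and notes any GFP in PDX1-negative cells, since those would contaminate a sort. Fifth, she checks the duodenum and posterior stomach for the expected pattern.

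Finally, she compares founders. A pattern shared among them belongs to the construct, while an oddity in one is reasonably put down to integration site or mosaicism. If several label the pancreas well, she can make the line and repeat the count in its offspring.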